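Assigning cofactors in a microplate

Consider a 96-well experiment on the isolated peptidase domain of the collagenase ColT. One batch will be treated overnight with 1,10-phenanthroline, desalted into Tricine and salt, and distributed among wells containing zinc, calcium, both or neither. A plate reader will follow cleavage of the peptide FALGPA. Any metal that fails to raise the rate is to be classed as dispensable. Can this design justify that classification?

It cannot, because every well shares one chelator. This domain stays at its residual activity after phenanthroline even when given zinc and calcium, whereas that pair restores activity after overnight EDTA. Replicate wells would merely repeat the misleading negative.

Since laboratories report differing outcomes, verify recovery on the plate itself. Prepare EDTA-treated, phenanthroline-treated and unstripped batches with matched solvent, desalt them, and give each all four metal conditions. Measure gains from each batch's no-metal rate, which will be well above zero. Assign cofactors from a batch that recovers, with EDTA as the default.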